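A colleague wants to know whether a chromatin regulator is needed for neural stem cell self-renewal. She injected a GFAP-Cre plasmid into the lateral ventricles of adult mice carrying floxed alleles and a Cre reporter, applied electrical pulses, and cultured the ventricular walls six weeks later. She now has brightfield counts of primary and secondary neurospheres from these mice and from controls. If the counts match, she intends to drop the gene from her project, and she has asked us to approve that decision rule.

Matching counts would not justify dropping the gene, because the sphere founders probably never lost it. Adult ventricular electroporation mainly reaches the ependymal layer and essentially misses the sphere-forming lineage, even with a GFAP promoter and weeks of waiting. She should check her cultures for reporter fluorescence, expecting at most transient clusters of 5-10 cells. To test the gene, she should cross the floxed allele into GFAP-CreERT2 reporter mice and give tamoxifen, accepting recombination in deeper astrocytes too. She can then confirm deletion in full-sized labeled spheres and compare self-renewal across passages.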